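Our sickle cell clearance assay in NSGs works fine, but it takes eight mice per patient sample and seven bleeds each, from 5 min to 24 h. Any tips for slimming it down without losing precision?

I'd co-inject differently labeled patient and healthy reference cells and follow their ratio. This cancels injection error and much of the variation between mice, so three or four may match your current precision.

1. Use the same reference donor throughout, normalize to the injected mixture, and swap dyes once to check for label effects.
2. Try four bleeds, at 5 minutes and 1, 4 and 24 hours, moving the middle two earlier if clearance is fast.
3. Take 1–2 µl by tail prick and aim for 1,000 events per population, giving about 3% counting error.
4. Add a third label to test two patients per mouse, keeping the total dose constant.

Before switching, refit your existing data with only those time points and random subsets of four mice to see how much precision you lose.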